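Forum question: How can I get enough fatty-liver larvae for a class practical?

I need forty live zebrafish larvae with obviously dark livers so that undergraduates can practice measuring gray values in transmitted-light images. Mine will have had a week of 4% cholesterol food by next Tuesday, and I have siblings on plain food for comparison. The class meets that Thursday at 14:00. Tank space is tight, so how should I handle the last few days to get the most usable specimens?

Best answer: Most people would keep feeding until the day before class and then pick out the dark ones, but that can leave a quarter to a third of the responsive larvae looking clear. The darkness comes from lipid droplets scattering light, and it becomes stronger and more consistent over two days without food. A single day gains little, and richer food is no substitute.

Fast them for about 48 hours. Give both groups their last meal at noon on Tuesday, move them to clean, food-free water at 14:00, and feed nothing more before class. Expect most or nearly all of the cholesterol group to be usable.

Have the students anesthetize the larvae and photograph them with fixed lighting, exposure and white balance. They should divide the liver's mean gray value by that of adjacent muscle, with lower ratios meaning darker livers. Check that the fasted siblings stay clear, since starvation itself can cause fatty liver, and confirm lipid in a few specimens with Oil Red O.

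The timing rests on small numbers, so check your stock by photographing a few separately housed larvae on Tuesday, Wednesday and Thursday.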